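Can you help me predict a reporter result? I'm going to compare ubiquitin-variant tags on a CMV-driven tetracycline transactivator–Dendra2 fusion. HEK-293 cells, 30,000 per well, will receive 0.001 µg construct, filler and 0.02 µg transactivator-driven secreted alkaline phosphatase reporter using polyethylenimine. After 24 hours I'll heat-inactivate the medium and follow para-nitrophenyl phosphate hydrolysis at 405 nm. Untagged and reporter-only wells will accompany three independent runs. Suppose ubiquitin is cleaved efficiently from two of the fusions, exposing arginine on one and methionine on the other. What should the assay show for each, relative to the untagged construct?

Let's follow the signal from translation to yellow product. Each fusion is made from the same promoter, and deubiquitinases remove its ubiquitin. That ubiquitin joins the cellular pool, so the transactivator's fate now depends on the residue left exposed. Arginine is recognised directly by N-end rule ligases, which send proteins to the proteasome. Methionine is generally stabilising, leaving that protein much like the untagged one.

Could either residue behave unexpectedly here? Arginine needs an accessible N-terminus and a usable lysine, but efficient cleavage suggests an accessible junction, and this large fusion offers many lysines. Methionine can contribute to degradation when acetylated or followed by a hydrophobic residue, but we would usually expect a much smaller effect than arginine's, leaving the ranking intact.

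The surviving transactivator then binds the reporter's operators, provided the medium is free of tetracycline. If it saturated them, we could lose much of the protein without losing signal. That would require even the rapidly degraded version to remain in excess. With only 1 ng of construct against 20 ng of reporter, we might see compression in the most heavily transfected cells, but complete masking is unlikely.

Finally, the phosphatase is secreted and accumulates. It carries no degron, so its secretion and survival are the same across constructs. Heating suppresses endogenous phosphatases while sparing the reporter, and the initial slope at 405 nm measures how much has built up. Because arginine acts as soon as each fusion is cleaved, there is no early period of stable transactivator to fill the medium with enzyme.

After subtracting reporter-only background, we expect the arginine construct to give a markedly lower rate than untagged, probably with some residual activity, and the methionine construct to give a rate close to untagged. Those ratios reflect transactivator activity accumulated over 24 hours, so they won't translate directly into half-life ratios.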